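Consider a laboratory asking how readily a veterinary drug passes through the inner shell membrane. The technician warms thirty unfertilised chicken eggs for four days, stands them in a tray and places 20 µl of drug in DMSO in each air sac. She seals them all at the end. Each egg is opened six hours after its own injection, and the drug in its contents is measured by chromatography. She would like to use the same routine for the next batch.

Should she change anything? Think about when standing an injected egg causes concern. In a fertile egg around day 4, the embryo floats to the highest point of the yolk. With the blunt end up, that puts it just below the DMSO, which is the suspected reason why short upright waits have been linked to extra deaths. The link comes from practical experience and remains unconfirmed, but with such eggs you would seal each one and lay it down straight away.

Now look at what she put in the tray. These eggs are unfertilised. They contain no embryo for the solvent to injure, and her endpoint is a chemical concentration. Hurrying each one onto its side would protect nothing.

So she can carry on injecting by the tray and sealing afterwards. She should avoid puncturing the membrane, hold temperature and orientation constant, and keep timing each egg from its own dose. To obtain the fraction transferred, she divides the amount recovered from the contents, corrected for extraction recovery, by the amount applied.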